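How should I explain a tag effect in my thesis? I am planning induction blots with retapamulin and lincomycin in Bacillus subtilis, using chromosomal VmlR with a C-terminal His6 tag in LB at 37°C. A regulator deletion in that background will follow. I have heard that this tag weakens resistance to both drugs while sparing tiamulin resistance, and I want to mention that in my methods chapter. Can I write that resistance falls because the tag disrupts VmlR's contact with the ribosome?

No, that is only one possible cause. Tagging could also leave the cell with less VmlR, and a minimum inhibitory concentration (MIC) cannot distinguish the two. The reason for the differences among drugs is also unexplained.

You can be definite about the effect itself. In your conditions, the tag lowers the retapamulin MIC about eightfold and the lincomycin MIC about fourfold, without changing tiamulin's. Resistance remains well above a knockout's, and both of your drugs strongly induce the tagged protein.

What your chapter most needs is evidence that the reporter suits each drug you use, which a tiamulin control cannot provide. Test the untagged parent, tagged strain and vmlR knockout in parallel on retapamulin and lincomycin. Use replicated twofold dilutions that start under the knockout's MIC and finish over the parent's. Tabulate parent divided by tagged as the loss from tagging, and tagged divided by knockout as the protection preserved.

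Expect intermediate values, and follow them up by comparing transcript induction in parent and tagged cells at a few subinhibitory doses. Beating the knockout does not show that regulation is intact. With a little lincomycin, inactive VmlR accumulates beyond the level of active VmlR, most likely because the active form eases the stalling that triggers its production.

If the transcripts track each other, start by trying the existing reporter. Run a separate dose series for each drug in that strain, monitoring growth and blotting after 30 minutes. Look for the lincomycin peak at around 1–5% of its own MIC, where growth is close to normal. Judge your regulator deletion against the tagged strain. If induction differs, protection is marginal or you need fully native activity, try a revised tag and validate it afresh.

For the thesis, write: "C-terminal His6 tagging reduces VmlR-mediated resistance to retapamulin and lincomycin, possibly through altered ribosome contact or reduced protein abundance."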